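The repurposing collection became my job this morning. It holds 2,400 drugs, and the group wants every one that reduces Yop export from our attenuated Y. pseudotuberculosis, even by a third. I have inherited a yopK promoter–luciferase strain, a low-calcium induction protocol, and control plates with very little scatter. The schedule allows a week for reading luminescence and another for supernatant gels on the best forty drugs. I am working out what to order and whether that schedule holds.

I should assay export directly for all 2,400 drugs. Choosing forty by luminescence would favour strong blockers, since the feedback that quiets the promoter appears to need about 70% inhibition. A drug giving 30–50% could look normal however generously I drew the line.

I will order nitrocefin, obtain a YopM–β-lactamase strain, and compare each supernatant with vehicle and secretion-null wells, adjusting for density. Repeatable drops of about 30% or more will go to counterscreens and gels regardless of luminescence. That 70% figure is tentative, so I will first titrate a partial inhibitor in both assays against gels.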